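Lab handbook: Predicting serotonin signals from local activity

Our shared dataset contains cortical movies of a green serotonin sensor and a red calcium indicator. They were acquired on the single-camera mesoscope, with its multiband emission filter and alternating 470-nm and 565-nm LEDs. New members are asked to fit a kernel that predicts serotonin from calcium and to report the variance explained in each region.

These movies arise by sorting frames according to which LED was lit, so each frame holds whatever that LED excited. A phosphor-converted 565-nm LED also produces light near 425 nm, which can escape its excitation filter and excite the serotonin sensor. Your predictor may therefore contain your target.

1. Confirm that a 450-nm longpass was in the 565-nm excitation path, and install one if not. Narrow bandpasses block over only a limited range.
2. Record green-only tissue with and without it, because the leak's size must be measured locally. Dimming beyond normal transmission loss means that earlier movies need reacquiring.
3. Measure C, the blank-subtracted slope of F470 against F565 for purified red protein at your settings. Blue light excites red indicators regardless of the longpass.
4. Calculate F470 − C × F565 before ΔF/F, using only clean red frames. Omit this when contamination is minor, since it adds noise.
5. Fit the kernel last. Shared optical signal could otherwise create an instantaneous component and exaggerate the variance explained.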